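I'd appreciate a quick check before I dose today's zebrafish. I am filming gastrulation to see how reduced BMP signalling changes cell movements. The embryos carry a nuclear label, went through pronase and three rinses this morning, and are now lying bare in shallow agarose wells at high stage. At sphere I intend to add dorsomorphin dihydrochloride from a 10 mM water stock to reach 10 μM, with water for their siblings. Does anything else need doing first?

You can go ahead as planned. The concern with this salt arises when embryos are treated inside their chorions, where dorsalization is reportedly much weaker. Yours are already bare after pronase, so that concern does not apply, and they need neither further digestion nor extra drug.

At sphere, add 1 μL of stock per mL, counting the agarose in the volume, and give the siblings the same amount of water. Hold both groups at 28°C, film them with identical settings, and compare cell movements at matching stages.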